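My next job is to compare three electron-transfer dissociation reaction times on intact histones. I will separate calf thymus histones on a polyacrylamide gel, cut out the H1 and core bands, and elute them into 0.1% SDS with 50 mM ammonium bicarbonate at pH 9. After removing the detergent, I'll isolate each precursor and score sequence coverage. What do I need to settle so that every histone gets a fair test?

The cleanup comes first, because I can't fragment a precursor that is missing. My habit would be acetone, but calf thymus histones dissolved in this buffer come out of it with H1 undetectable and with +98 Da satellites. That is only lightly documented, and I don't know that real eluates do the same. Trichloroacetic acid (TCA) keeps H1 and does work on eluates.

For each 100 µL, I'll add 33 µL of 100% (w/v) TCA dropwise, wait 30 minutes on ice and spin for 10 minutes at 10,000 g and 4°C. Two rinses with 500 µL of ice-cold acetone follow, each spun for 5 minutes at 16,000 g and 4°C, and then air-drying.

I can expect about half or more of each fraction to survive extraction and precipitation, so I'll load double what I need. TCA favors H1, so signal ratios won't tell me the starting composition.

I'm going with TCA, and I'll start varying reaction times once the pellets redissolve and survey scans show H1 and no satellites.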